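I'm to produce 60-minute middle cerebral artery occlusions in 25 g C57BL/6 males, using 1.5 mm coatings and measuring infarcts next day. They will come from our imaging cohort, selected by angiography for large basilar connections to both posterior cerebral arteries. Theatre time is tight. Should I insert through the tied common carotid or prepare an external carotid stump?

Tying a trunk vessel could remove more than I intend, and inflate my target's apparent importance. A cysteine swap in the enzyme AMPK is similarly unselective, also removing a stabilising phosphate, possibly by preventing oxidation.

Carotid closure can roughly double lesions by adding posterior infarcts. Labs' experiences differ, so with unscreened mice I'd check for those, keeping the carotid open, the coating short and the pterygopalatine artery temporarily tied.

But that failure requires a posterior artery dependent on the carotid, and mine will all have a basilar supply. I'll use the common carotid, saving 10–15 minutes per mouse, advance until Doppler flow drops sharply, and withdraw after an hour.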